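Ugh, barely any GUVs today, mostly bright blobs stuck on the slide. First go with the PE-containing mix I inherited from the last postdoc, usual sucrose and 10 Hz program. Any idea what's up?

My best bet is that the mix contains too much PE to swell well. Unsaturated PE, especially DOPE, prefers nonlamellar structures, so it can sit on the slide as bright lumps under a program that works fine for PC. Check the recipe for the PE species, its fraction and the dye loading, then consider these causes in order.

1. The composition may be unsuitable. Trouble becomes more likely as DOPE approaches 50 mol%, and lots of cholesterol or several percent of dye can make it worse. Try 20 to 30 mol% PE, making up the difference with DOPC, and 0.1 to 0.5 mol% dye.
2. The inherited stock may have degraded or concentrated through evaporation. Remake it from fresh lipids, particularly if it is old, cloudy or yellowed.
3. The film may be too thick or still contain solvent. Spread about 10 µL of 1 mg/mL lipid over 2 to 3 cm², then dry it under vacuum for at least an hour.
4. The lipids may be too cold, if the PE is POPE or a saturated species. POPE melts near 25 °C and DPPE near 63 °C, so grow about 10 °C above the highest transition. Heating won't help with DOPE.

For the quickest answer, run your usual PC, the inherited mix and a fresh copy of that mix with the same thin film and program. If PC fails too, check the contacts, the voltage at the slides and that the conductive faces point inward. If only the old mix fails, replace it. If both PE mixes fail, change the composition, or the temperature for a high-melting PE. If all three work, today's film was probably the culprit.

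If you need that exact recipe, try swelling it on a dried PVA film in sucrose for 30 to 60 minutes. If it is DOPE/DOTAP with about 5 mol% dye, first try electroforming near 3 °C for three hours at a higher voltage, since cold keeps that mixture lamellar. It's also worth asking the postdoc whether it ever made GUVs, since it may have been designed for small liposomes.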